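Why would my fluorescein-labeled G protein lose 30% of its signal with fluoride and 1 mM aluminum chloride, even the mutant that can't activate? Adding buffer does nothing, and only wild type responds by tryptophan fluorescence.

The aluminum chloride is probably acidifying your sample, and fluorescein dims as pH falls toward its pKa of about 6.4. Aluminum fluoride itself may also quench the dye at this concentration, though that needs checking on your protein. Tryptophan is much less sensitive to pH in that range, so it is likely reporting real activation in wild type, while the fluorescein drop is an artifact in both proteins.

Measure the cuvette pH before and after addition, and try the complete mixture on free fluorescein.

- If pH falls and free dye dims, use 50 to 100 mM HEPES at pH 7.5 to 8. Recovery of the signal when you restore the pH confirms the cause.
- If pH holds but the sample scatters more or loses protein on spinning, excess aluminum is probably causing precipitation, so lower its concentration.
- If neither happens, add aluminum and fluoride to denatured labeled protein to look for a direct effect on the attached dye. Test them separately and together, since quenching may need both.

In any case, 1 mM is far more than you need. Try 20 to 50 µM aluminum chloride with 5 to 10 mM sodium fluoride and about 5 mM magnesium chloride, adding the aluminum last. Trust the fluorescein only if the mutant then stays flat while wild type keeps its tryptophan response. If the mutant still dims, rely on tryptophan. If fluorescein goes flat in both, the label doesn't report activation from that position, so use tryptophan or move the dye nearer a switch region.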